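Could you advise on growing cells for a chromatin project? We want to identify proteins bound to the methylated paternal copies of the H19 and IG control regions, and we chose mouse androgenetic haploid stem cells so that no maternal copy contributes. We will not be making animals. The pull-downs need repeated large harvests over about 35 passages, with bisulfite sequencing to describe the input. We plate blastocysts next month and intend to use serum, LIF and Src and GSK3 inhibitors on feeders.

Each harvest will pool cells whose methylation reflects their whole culture history. In your proposed medium, paternal marks fade over passages, so later pull-downs would increasingly capture proteins bound to unmethylated DNA.

Include 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating to the last harvest. Begin with zona-free blastocysts on feeders in supplemented DMEM with 15% fetal bovine serum, because a serum-free start gives outgrowths that will not passage. Then, most importantly, leave serum behind after one or two passages. Do all expansion in 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, sorting regularly for haploids.

Keep the feeders during expansion, as long-term culture without them is untested, but remove them before harvesting because they carry both parental alleles. Bisulfite-sequence both regions in each batch, and use only highly methylated batches. A global methylation assay cannot replace this. The schedule was developed for semi-cloning with a few lines, so confirm it in yours, and assay Rasgrf1 separately if you add that locus, since it can lose methylation.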